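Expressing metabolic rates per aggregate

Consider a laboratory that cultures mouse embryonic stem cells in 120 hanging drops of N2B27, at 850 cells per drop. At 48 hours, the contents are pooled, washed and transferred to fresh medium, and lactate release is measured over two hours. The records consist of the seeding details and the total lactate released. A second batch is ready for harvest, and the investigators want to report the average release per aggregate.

N2B27 drops seeded at this density typically contain several aggregates of differing sizes. Single aggregates are the rule with serum and LIF, or with N2B27 in round-bottomed wells, but neither predicts this culture. Dividing by 120 could therefore overstate the rate severalfold. Because supporting evidence is limited, count directly. Before pooling the second batch, photograph about ten drops and average their aggregate counts, small ones included, to obtain k. Compare the pooled count with 120 × k × the fraction recovered, investigate any shortfall, and divide that batch's release by the number actually assayed.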